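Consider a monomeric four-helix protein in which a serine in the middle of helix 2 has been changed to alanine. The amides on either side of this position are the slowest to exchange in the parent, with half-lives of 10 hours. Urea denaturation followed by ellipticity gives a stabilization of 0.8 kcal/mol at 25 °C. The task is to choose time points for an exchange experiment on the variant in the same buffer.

Ellipticity can exaggerate a global gain when a modification secures a helix that frays independently of the core. Here the substitution lies among the most protected amides, so it acts on the last structure to open, and the usual prediction applies. The expected slowing is exp(0.8/0.592), or about fourfold, giving a half-life near 40 hours. Sample the variant from roughly 10 to 120 hours. Then calculate each core protection factor as k_intrinsic/k_observed. Under EX2 conditions, RT times the natural logarithm of the variant-to-parent ratio should come close to 0.8 kcal/mol.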